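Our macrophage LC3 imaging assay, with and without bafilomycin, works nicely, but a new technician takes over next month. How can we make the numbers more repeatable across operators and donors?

Fix the analysis first, then run a shared reference in every batch, so you can separate operator drift from donor biology.

- Use one locked CellProfiler pipeline and fixed microscope settings, selecting fields by DAPI and scoring at least 100 cells per condition.
- Freeze many aliquots of one donor's monocytes as the reference.
- Standardise density, differentiation day, last feed, fixation, and serum, M-CSF and antibody lots.
- Use single-use bafilomycin aliquots with identical dose and timing.
- Report both raw values and the bafilomycin minus vehicle difference per donor, counting donors as n.

Before handover, both of you should independently process the same two or three donors and set acceptance limits from those runs. Have the technician write the protocol while watching you, which catches the steps you do without thinking.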